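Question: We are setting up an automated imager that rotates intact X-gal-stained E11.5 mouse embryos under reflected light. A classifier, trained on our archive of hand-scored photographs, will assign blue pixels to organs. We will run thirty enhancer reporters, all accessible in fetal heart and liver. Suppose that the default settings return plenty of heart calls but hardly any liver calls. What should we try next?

Best answer: Consider what the machine and its training labels have in common. Both come from an exterior view of overlapping structures, some darker than others. Wherever the specimen itself obscures a signal or blurs its ownership, software is liable to inherit the observer's mistakes, and agreement between them proves little.

Human scorers can miss E11.5 liver staining or put it down to the heart, even in embryos that they find easy. That is probably because the liver is naturally coloured and sits directly below the heart. I would suspect your imager of doing likewise. Tuning it to match the archive could simply reinforce false heart-only calls. On the other hand, accessibility predicts activity only modestly, so the negatives might be real.

Settle it with sections before labelling any liver inactive. Start with the heart-positive enhancers, and include embryos that the classifier scores with high confidence. Have them embedded through ethanol and paraffin:alcohol mixtures with no xylene, which can dissolve the blue deposit. It is prudent to avoid it in dewaxing and mounting too. Image 5 µm sections of heart and liver in bright field without counterstain, beside a nontransgenic control, and require stain inside liver cells on at least two sections. Confirm new domains in independent embryos, correct your labels accordingly, and have the software report all unsectioned liver negatives as "not detected in whole mount".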